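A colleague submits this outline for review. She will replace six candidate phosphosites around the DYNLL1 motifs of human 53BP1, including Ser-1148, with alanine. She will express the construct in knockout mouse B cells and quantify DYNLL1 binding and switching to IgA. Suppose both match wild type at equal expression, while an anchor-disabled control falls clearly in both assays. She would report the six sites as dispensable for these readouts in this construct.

Accept that conclusion as worded. Alanines beside a motif complicate interpretation when binding falls, because the loss could come from the changed residue or the missing phosphate. Changing Ser-1148 can cause such a reduction, so measuring binding is worthwhile. In the outcome she describes, however, binding and switching are both normal, and the control shows that her assays can detect a defect. There is no loss to assign to either cause, so single mutants and phosphatase treatment are unnecessary. She should go ahead and report it.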